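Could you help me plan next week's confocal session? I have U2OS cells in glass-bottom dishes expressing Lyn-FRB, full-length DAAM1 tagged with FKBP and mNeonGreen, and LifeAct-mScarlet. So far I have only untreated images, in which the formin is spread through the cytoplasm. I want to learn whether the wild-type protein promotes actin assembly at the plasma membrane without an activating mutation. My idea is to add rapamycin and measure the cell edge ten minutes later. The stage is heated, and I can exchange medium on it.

Expect little DAAM1 at the edge after ten minutes. Actin appears to hold the full-length protein away from the anchor, so an unchanged cortex could look like autoinhibition when the formin never arrived. Waiting about a day helps recruitment but is toxic. Plan to dismantle actin briefly, catch the released formin, and let the filaments return.

1. Add free FKBP in a spare color and try 1 µM rapamycin on a pilot dish. If neither protein relocates, fix the drug or anchor. If both do, you need no depolymerization. If only the control does, carry on below.
2. Warm some wash medium containing 1 µM rapamycin, and take baseline images of a fresh dish.
3. Apply 1 µM rapamycin and 500 nM latrunculin A together.
4. Image at least once a minute for about 15–20 minutes. Your cue to wash is the appearance of micron-sized actin nodes with DAAM1 at the membrane. The nodes may last only around five minutes, so stay at the microscope.
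5. Wash three times within about three minutes with the prepared latrunculin-free medium, and leave the last wash on.
6. Resume imaging immediately, because actin starts returning in two to three minutes. Continue for tens of minutes.
7. Repeat the pulse and washes on another dish with no rapamycin at any stage.
8. For DAAM1 and actin, divide mean intensity in the outer 1 µm by mean cytoplasmic intensity. Examine both means too, since interior loss alone inflates the ratio.

If DAAM1 redirects assembly, edge actin should rise while central actin falls and the internal network fails to return. Controls should rebuild that network from asters.

Experience with these settings is limited, so check the timing in your own cells. Your conclusion will concern recovery from depolymerization. To argue that DAAM1 itself does the polymerizing, you will need further tests, such as recruiting an assembly-defective mutant.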